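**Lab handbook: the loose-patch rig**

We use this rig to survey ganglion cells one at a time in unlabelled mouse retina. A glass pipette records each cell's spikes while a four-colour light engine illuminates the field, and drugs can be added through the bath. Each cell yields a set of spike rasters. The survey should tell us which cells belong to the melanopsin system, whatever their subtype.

1. Start drug-free, since weak melanopsin currents probably need synaptic drive to affect spikes.
2. Alternate 10 s melanopsin-high and melanopsin-low lights, cone-matched and both saturating rods, to isolate melanopsin.
3. Require extra late firing without equivalent extra onset firing, because onset reflects rods and cones.
4. Then test 10 s blue steps under synaptic blockade. Alone, this finds roughly one candidate in three, probably mostly M1.
5. **Keep cells passing either test**, because few pass both.
6. Check your criteria in melanopsin knockouts, as other groups report inconsistent results.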